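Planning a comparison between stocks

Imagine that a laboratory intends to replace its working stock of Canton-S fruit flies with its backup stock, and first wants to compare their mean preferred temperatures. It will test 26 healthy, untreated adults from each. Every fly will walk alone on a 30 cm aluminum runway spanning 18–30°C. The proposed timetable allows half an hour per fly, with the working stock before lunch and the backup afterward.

This timetable would make the backup look warmer, because Canton-S preference rises through the day. The long wait is also unnecessary. On a 30 cm gradient, single adults of this strain give much the same average at three minutes as at 10–20.

Equilibrate the gradient for ten minutes. Release a fly, record the temperature at its position three minutes later, retrieve it, and recheck the gradient. Alternate stocks from 2:30 to 4:30 pm. With about a minute and a half of handling per fly, two afternoons will suffice.

A student might ask, "Why is three minutes enough? And would it matter if that explanation were wrong?" Probably each fly has reached its preferred temperature by then, although a steady average could conceal small later movements. It would matter for a study of how individuals settle, which needs longer, tracked trials. This laboratory needs only averages, and those agree whether or not the flies move a little afterward. It should use three minutes.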